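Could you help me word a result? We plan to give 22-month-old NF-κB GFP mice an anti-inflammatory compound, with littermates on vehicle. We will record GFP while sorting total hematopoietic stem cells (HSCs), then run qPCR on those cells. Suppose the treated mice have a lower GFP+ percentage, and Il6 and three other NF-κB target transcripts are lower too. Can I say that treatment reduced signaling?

Your target transcripts come from the same sorted total HSCs, and they fall along with GFP. That agreement is what supports the ordinary reading. Trouble arises when percent positive is used alone across ages: in one NF-κB GFP line, it drops in old HSCs even though endogenous readouts climb. You have age-matched controls and several endogenous genes backing the reporter. Compare treated and vehicle mice on both measures, show them side by side, and, given the pattern you describe, report reduced NF-κB signaling in the treated HSCs.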